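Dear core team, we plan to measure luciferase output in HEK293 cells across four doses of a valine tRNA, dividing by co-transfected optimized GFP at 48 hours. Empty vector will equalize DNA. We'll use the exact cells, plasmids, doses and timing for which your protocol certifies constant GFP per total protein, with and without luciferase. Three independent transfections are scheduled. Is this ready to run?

A dose series often raises concern about increasing DNA burden, which your filler plasmid removes. We also pause whenever a control depends on the process being manipulated, since a control that climbs will shrink the apparent response. In these cells, tRNA-Thr(UGU) boosts optimized GFP although its matching codon is almost absent. We therefore wouldn't accept a codon count as evidence of neutrality, and would ordinarily ask for normalization to total protein.

But the bias exists only if GFP changes with dose. Your conditions are those in which it is verified as flat against an independent measure, which is precisely when a reporter makes a good normalizer.

Please go ahead. Divide luciferase by GFP well by well, express each dose relative to zero, and average your three transfections.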